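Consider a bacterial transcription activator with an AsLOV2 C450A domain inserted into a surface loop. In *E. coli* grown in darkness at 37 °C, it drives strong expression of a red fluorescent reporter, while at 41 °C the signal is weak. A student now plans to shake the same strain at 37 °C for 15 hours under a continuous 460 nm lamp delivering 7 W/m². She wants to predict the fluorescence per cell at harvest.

She should predict low fluorescence, much like that of the warm culture. It is tempting to answer that nothing will change, since C450A lacks the cysteine that bonds to the illuminated flavin. That loss protects against brief handling light, but hours of modest blue light can still drive the domain into a lit-like state, even with good aeration. Flavin photoreduction is the likely, though unconfirmed, cause.

Begin with the dose, which is irradiance multiplied by time. Here, 7 W/m² × 54,000 s gives about 380 kJ/m². Around 350 kJ/m² delivered overnight is enough to switch such a hybrid, and the minimum is unknown. Because light and heat both turn a dark-active hybrid off, the thermal response suggests a first estimate of tenfold repression or more.

The evidence covers few constructs, so she should test this prediction. She needs lit and dark cultures at a measured 37 °C, a dark culture at 41 °C, and insert-free and activator-free controls. Fold repression is the 37 °C dark fluorescence per OD divided by the treated value. The hybrid should approach background while the insert-free activator stays high.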